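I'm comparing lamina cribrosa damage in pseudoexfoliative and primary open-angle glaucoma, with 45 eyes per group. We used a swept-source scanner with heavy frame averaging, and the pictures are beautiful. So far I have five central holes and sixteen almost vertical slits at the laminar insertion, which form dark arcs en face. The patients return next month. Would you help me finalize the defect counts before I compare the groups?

Use next month's visits to recheck the sixteen slits. Scleral collagen is birefringent, meaning that it changes the polarization of light passing through it. A conventional scanner registers only the component matching its reference beam and can therefore draw a dark stripe through intact tissue. Averaging preserves the stripe, and it can form an arc en face, so good picture quality settles nothing.

First, ask the manufacturer whether your scanner has polarization-diversity detection. Being swept-source does not guarantee it. If your images are already polarization-independent, grade them normally. Otherwise, acquire dense volumes of the affected eyes on a system that records two orthogonal channels.

Next, with the reference powers balanced, make two reconstructions from the complex signals E1 and E2. The polarization-dependent version, |E1 + E2|², behaves like conventional OCT. The independent version is |E1|² + |E2|².

Where shadows hide the lamina, convert both using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the intensity summed below that pixel, and Δ is axial pixel spacing. This attenuation conversion leaves birefringence artifacts in place.

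Now comes the deciding comparison. Relocate each slit in the dependent version before looking at the other, or a wrong slice could pass for a vanished defect. Switch to the independent version at exactly that position. If tissue fills the slit, remove it from your count. If it stays dark and is unshadowed, a structural defect is supported. Check that the two en face views agree with your call.

Expect most slits to remain, though the artifact's frequency is poorly known and may depend on the device.

Should no suitable instrument be available, describe the slits as "suggestive of focal defects; birefringence artifact could not be excluded." Give the scanner model, tabulate the five holes separately, and repeat your group comparison with some slits counted as normal.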